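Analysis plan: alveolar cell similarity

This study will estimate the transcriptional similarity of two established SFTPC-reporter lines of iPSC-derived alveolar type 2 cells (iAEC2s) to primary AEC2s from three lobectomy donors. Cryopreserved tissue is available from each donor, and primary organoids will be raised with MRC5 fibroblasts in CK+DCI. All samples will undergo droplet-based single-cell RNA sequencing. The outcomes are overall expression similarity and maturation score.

Benchmark. The main comparison will use feeder-free iAEC2s in CK+DCI. Matching feeders would bias similarity downward, because MRC5 cells suppress SFTPC and induce a KRT17-positive transitional subset within a week. Cocultured iAEC2s will serve only to measure that effect.

Schedule. Primary organoids will start on day −21 and remain unpassaged. The faster-growing iAEC2s will start on day −7, in droplets and inserts, to reach comparable confluence on day 0. Uncultured donor AEC2s will be captured that same day, because culture lowers maturation.

Quality control. We will sort live cells, selecting EPCAM-positive cells from cocultures. Reporter positivity will be recorded without gating on it. Clusters with low SFTPC and high KRT17, KRT8 and CLDN4 will be reported.

Analysis. We will calculate Pearson correlations over about 3,000 variable genes and score maturation within cell cycle phases.

Limitations. Feeders and duration remain confounded with cell origin. The fibroblast effect is documented in only one line, so a one-week pilot will assess SFTPC and KRT17 in ours. Growth pilots will finalize the dates.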